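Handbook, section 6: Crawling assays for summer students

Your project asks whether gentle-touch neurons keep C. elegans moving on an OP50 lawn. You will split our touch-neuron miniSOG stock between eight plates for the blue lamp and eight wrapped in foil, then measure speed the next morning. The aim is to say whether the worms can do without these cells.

1. Compare foil-wrapped carriers with transgene-free siblings and wild type first. Touch-neuron miniSOG worms can crawl poorly in darkness, so lamp and foil groups could match because both are impaired. Only one strain supports this, and labs disagree, so test our stock.
2. Use undisturbed hermaphrodites on food, because slowing from lost touch sensation is much weaker off food and mutant males remain active.
3. Proceed to the lamp if carriers match both references. If they are slower than either, switch to another line or acute silencing, since a null would not show that the cells are dispensable.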